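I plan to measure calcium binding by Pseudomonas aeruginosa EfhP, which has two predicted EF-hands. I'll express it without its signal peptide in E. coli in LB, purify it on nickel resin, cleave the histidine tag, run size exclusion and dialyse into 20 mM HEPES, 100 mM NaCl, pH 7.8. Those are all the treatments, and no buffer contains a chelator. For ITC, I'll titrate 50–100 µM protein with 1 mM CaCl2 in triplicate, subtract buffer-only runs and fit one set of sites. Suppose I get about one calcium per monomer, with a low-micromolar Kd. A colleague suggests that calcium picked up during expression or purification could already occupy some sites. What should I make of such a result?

ITC counts only the calcium that binds during the titration, so it helps to follow the calcium from the start. Without its signal peptide, EfhP folds in the cytoplasm, where free calcium is low, although a tight site could load there. At lysis it meets calcium from the cells, residual LB and reagents. Nickel resin and tag cleavage do nothing specific to remove it.

Size exclusion and dialysis let calcium leave, but only until the protein equilibrates with the buffer. Untreated HEPES and saline commonly carry roughly one to several micromolar calcium, and the large dialysis volume acts as a reservoir. With a Kd of 3 µM and free calcium at 3 µM, half the sites would enter the calorimeter occupied. That is exactly enough to make two sites look like one. Alternatively, one much tighter EF-hand could stay full throughout, leaving you to measure only its weaker partner. Occupied sites give no binding heat, and buffer-only subtraction cannot recover them. Your colleague's concern is therefore of the right size to change the answer.

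At the last step, a weak second site could also go unseen. In a typical instrument, 1 mM titrant into 100 µM protein reaches only about two equivalents, which is too few to reveal it reliably.

I would read the result as showing that EfhP binds calcium, with about one available site per monomer as prepared and an apparent low-micromolar Kd. It does not show that only one EF-hand works, and two functional sites with partial preloading is quite plausible. Treat the protein with EDTA or EGTA, remove the chelator thoroughly into Chelex-treated buffer in plasticware, and measure calcium before and after by ICP-MS. Then titrate to four or five equivalents. A rise towards two would confirm preloading, while a value near one in verified calcium-free, folded protein would support a single site of that affinity.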